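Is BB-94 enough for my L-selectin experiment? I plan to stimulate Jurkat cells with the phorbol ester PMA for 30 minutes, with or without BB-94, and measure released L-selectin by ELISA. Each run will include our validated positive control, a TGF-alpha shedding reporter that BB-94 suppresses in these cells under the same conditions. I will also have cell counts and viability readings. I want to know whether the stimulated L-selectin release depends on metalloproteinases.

Yes, the inhibitor is the right first test here.

The case that calls for more care is slow, unstimulated release. In primary human vascular smooth muscle cells, BB-94 and GM6001 only weakly reduce the FAS that accumulates in medium over three days, although ADAM17 knockdown reduces it. The reason is unsettled, and drug activity in those cultures is unconfirmed. There, you would try two shRNAs before dismissing the enzyme.

You are measuring acute, phorbol-stimulated shedding of a known ADAM17 substrate, with a control showing that the drug works in your assay. You can proceed as usual.

1. Wash the cells to remove L-selectin already in the medium, and dispense equal numbers into replicate wells.
2. Set up four conditions: vehicle, BB-94 alone, PMA alone, and PMA with BB-94. Keep the solvent concentration equal throughout.
3. Preincubate with BB-94 at the dose and for the time validated with your reporter. Leave it present during the 30-minute stimulation, and treat the reporter wells identically.
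4. Chill the samples, pellet the cells and collect the supernatants. Check viability in every condition.
5. Confirm that BB-94 suppressed reporter shedding in that run. If it did not, fix the assay and repeat it before interpreting a negative result.
6. Measure L-selectin within the range of the ELISA standards, and normalize to cell number.
7. Subtract the matching unstimulated value from each PMA value. Calculate percentage inhibition as 100 × (1 − induced release with BB-94 / induced release with vehicle), and repeat with independent cultures.

BB-94 blocks many metalloproteinases, so it cannot identify the enzyme, but your question does not require that. If inhibition is strong and the cells stay healthy, report the release as metalloproteinase-dependent.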